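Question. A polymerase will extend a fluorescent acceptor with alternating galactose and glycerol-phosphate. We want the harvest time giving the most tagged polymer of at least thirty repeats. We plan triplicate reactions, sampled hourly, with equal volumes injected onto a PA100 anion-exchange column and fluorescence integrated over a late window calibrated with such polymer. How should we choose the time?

Model answer. Chains started without acceptor might seem a concern, but they have no tag and give no fluorescence.

Identifying material by position invites confusion, as when a correctly sized PCR band suggests gene replacement in a plant although the DNA has landed elsewhere. Such confusion matters only if unlike species share the region being counted. Here galactose shifts short chains earlier and glycerol-phosphate shifts them later, so five repeats may hide under the acceptor, and counting those would require a high-percentage gel.

However, only long polymer is wanted, and its retention does track length. Whatever shares the acceptor peak contributes nothing to the late window. Use the column as planned, plot the mean late-window area against time with the spread of the triplicates, and harvest at the earliest time that reaches the maximum.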